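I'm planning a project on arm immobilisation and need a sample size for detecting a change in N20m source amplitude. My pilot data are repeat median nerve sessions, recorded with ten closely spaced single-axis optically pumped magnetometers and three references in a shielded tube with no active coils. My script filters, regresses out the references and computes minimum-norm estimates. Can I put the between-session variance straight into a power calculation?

First rerun the pilot with and without first-order homogeneous field correction, and compare signal-to-noise ratios (SNR). Your present variance may largely reflect residual interference, which would inflate the recruitment target.

After removing bad channels and regressing, collect the sensors' unit orientations in an n × 3 matrix N. Left-multiply the data and lead field by I − N pinv(N). With ten good sensors, the covariance now has rank seven, so invert accordingly.

Be prepared to lose around half the sensor amplitude. This looks like lost power, but noise may drop by more, and the adjusted lead field accounts for the attenuation.

On the same trials in both versions, take the mean over 3 ms at the N20m, subtract the mean from −200 to −100 ms, and divide the absolute difference by that baseline's standard deviation. Do this for sensors and sources. Retain the correction if SNR improves across participants with maxima near the central sulcus. The benefit isn't established for every rig, and nearly parallel sensors covering one field lobe can lose out. Calculate your sample size from whichever pipeline passes.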